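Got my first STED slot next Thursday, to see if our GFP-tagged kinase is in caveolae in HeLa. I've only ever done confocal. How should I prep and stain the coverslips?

Prepare them much as for confocal, but stain the GFP with a STED dye, since GFP itself bleaches quickly. Check that the microscope has 775 nm depletion, which these dyes need.

1. On Monday, seed onto #1.5H coverslips, aiming for 60% confluence at fixation. Transfect on Tuesday if needed, using a quarter to half your usual DNA.
2. On Wednesday, fix in warm 4% paraformaldehyde for 15 minutes and quench in 50 mM ammonium chloride for 10.
3. Permeabilize in 0.1% Triton X-100 for 5 minutes and block in 3% BSA for 30.
4. Incubate with rabbit anti-caveolin1 or anti-cavin1 for an hour, starting around 1:200.
5. Add an Alexa Fluor 594 anti-rabbit secondary at 1:200 and a STAR 635P or ATTO 647N GFP nanobody at about 1:250 for an hour. Wash three times for 5 minutes after each incubation.
6. Mount in ProLong Diamond without DAPI, which can add background, and cure for 24 hours.

Include untransfected cells, single stains and GFP alone. If you can't get the nanobody, mouse anti-GFP with a secondary works. If cytosolic kinase hides the puncta, try 30 seconds in 0.05% saponin before fixing, keeping an untreated set.

Rehearse on your confocal beforehand if you can. On the day, choose dim expressers and image the bottom membrane with 20 nm pixels. If the kinase overlaps only a minority of caveolae, add clathrin as a third color next time, since protein on an adjoining coated pit can look caveolar even by STED.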